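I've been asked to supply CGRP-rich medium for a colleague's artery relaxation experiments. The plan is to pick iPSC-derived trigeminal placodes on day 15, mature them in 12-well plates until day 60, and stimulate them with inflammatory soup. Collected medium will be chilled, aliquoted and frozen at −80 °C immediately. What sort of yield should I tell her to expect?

Peptide decay in storage would be the obvious worry, but immediate freezing largely deals with that.

What bothers me is choosing the producer cells before they have settled on what to produce. Young cells can rely on those around them to hold a fate, and may take another when grown alone.

Picking would strip my placodes of the surrounding flat cells, which probably supply such a cue. Isolated placodes turn non-peptidergic, so I should expect very little CGRP. If her arteries failed to relax, she might blame the vessels.

The flat cells appear to keep these neurons peptidergic, so I'll carry them over. On day 15 I'll dissociate everything gently with Accutase and seed 200,000 total cells/cm² on Matrigel, in maturation medium with 2 µM forskolin. Soup should then raise release about three- to fivefold. I'll measure each batch by ELISA and give her cell-free control medium with the same soup and forskolin.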